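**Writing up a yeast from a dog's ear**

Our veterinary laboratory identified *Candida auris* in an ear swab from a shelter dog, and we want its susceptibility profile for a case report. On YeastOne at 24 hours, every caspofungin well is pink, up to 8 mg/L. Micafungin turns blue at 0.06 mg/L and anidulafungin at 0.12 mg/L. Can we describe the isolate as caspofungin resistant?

**Best answer**

You can't on that evidence, because inhibited wild-type cells can still turn the dye pink. At 24 hours, view the caspofungin well bottoms with a magnifying mirror. Ignoring color, report the lowest concentration with about 50% less growth than the control, and state that endpoint. Call it off-scale only if no well qualifies. Keep the other two drugs on color. Either exceeding 0.25 mg/L would suggest an *FKS1* mutation, and yours don't. This off-label approach has limited support, so confirm with reference microdilution and sequencing before publishing.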